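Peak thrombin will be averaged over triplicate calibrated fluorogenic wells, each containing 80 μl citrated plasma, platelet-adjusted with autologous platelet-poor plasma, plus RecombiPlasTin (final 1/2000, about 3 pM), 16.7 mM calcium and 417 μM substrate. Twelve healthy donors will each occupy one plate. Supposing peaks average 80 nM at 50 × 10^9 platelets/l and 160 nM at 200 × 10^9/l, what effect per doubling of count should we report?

If I imagine this number proving wrong despite good calibration, I first look back at the trigger. The calibrator corrects for substrate consumption and plasma optics, but cannot tell me whether tissue factor started coagulation consistently. A 1/2000 dilution sounds precarious, yet the resulting 3 pM is an ordinary concentration for thrombin generation. Erratic initiation and contact activation matter mainly around or below roughly 1 pM. Scatter between wells would also show in the triplicates, and a dilution error between plates would affect both platelet counts for a donor together. To create this result, the trigger would have to favour the high-count wells enough to double their peak across twelve donors. I see no plausible route to that.

Next I consider procoagulant surface that does not come from the counted platelets, since both the thromboplastin and the platelet-poor plasma bring some lipid. If abundant, this would conceal platelet dependence while every control looked normal. Here, though, the reagent lipid is diluted two-thousandfold, no extra phospholipid is added, and the diluent is each donor's own plasma. The twofold rise itself shows that background lipid is far from saturating the reaction. It may contribute a little to both peaks, but it does not invalidate their comparison.

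That leaves the arithmetic. Going from 50 to 200 × 10^9/l is two doublings, over which the peak rises by 80 nM. I would report an average increase of 40 nM in peak thrombin per doubling of platelet count over that range under these assay conditions, with a confidence interval from the twelve within-donor differences, each divided by two. On a proportional scale, the same endpoints give about 1.41-fold, or 41%, per doubling.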